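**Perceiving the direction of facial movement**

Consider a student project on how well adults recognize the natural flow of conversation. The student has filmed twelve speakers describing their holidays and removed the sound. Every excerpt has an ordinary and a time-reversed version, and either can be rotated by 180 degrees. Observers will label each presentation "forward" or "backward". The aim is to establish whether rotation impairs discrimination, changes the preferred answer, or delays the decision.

Present each orientation in its own block, giving half the observers the upright block first and half the inverted block first. Change orientation only at a rest break. Use the same excerpts in both blocks, randomize equal numbers of the two playback directions, and collect responses once playback finishes.

Complete randomization falls short because orientation offers a conspicuous second sense in which a clip can be normal. Observers apparently let "upright" stand in for "forward", which can separate the criteria by roughly a third of a standard deviation. Switching may also make inverted responses several percent slower. Blocking tends to remove these differences while preserving better discrimination of upright faces. The mechanisms remain hypotheses, and a direct check of the design's influence requires assigning observers randomly to equally long mixed or blocked sessions and testing the design-by-orientation interaction.

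In each block, convert the "forward" response rates for forward and reversed excerpts to z scores. Their difference is d′, and minus their average is the criterion. Analyze both alongside log response time, including block order as a factor.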